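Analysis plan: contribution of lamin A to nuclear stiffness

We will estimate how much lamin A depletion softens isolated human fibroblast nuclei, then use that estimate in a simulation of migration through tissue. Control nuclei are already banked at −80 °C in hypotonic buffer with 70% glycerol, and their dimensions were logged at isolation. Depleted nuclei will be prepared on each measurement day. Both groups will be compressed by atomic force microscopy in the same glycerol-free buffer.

The standard analysis would compare these groups directly using the logged dimensions, which confounds depletion with storage. Banked nuclei can remain about a quarter narrower and a third lower after dilution, possibly doubling their apparent modulus. We will therefore prepare fresh controls, measure each nucleus's width and height at testing, and compare at equal indentation and frequency. Only comparisons with matched storage will enter the simulation. Because the doubling is an extrapolation from limited evidence, we will check it using fresh and stored halves of one control preparation.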